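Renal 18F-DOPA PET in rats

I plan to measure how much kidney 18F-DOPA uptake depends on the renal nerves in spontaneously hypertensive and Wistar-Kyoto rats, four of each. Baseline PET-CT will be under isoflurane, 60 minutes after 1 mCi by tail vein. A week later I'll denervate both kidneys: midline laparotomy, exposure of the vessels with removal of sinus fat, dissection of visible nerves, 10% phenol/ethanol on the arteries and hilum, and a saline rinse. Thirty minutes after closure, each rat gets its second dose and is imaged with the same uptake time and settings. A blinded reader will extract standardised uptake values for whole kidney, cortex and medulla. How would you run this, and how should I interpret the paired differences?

I start with what puts fluorine-18 in a kidney. Much of the tracer is taken up by proximal tubules, decarboxylated and excreted, alongside labelled metabolites from elsewhere. Sympathetic terminals probably hold only a small share. At 60 minutes, I am mostly measuring delivery, tubular handling and urinary washout.

That makes me worry about the operation, which precedes only the second scan. Laparotomy, fluid loss, cooling and prolonged anaesthesia lower filtration and urine flow. Clearing sinus fat and applying phenol can constrict the artery and disturb pelvic drainage. Poor delivery could lower the signal, while slow transit could raise it. My rough expectation is a shift of tens of percent, enough to match or exceed a neural effect. The strains may also tolerate surgery differently, so comparing them won't cancel it.

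Then I consider timing. Cutting nerves stops their traffic immediately, but the terminals take a day or more to degenerate and lose their stores. Thirty minutes after closure, surgical disturbance is large while those terminals can still take up and retain amines.

As planned, I would read the paired differences as the effect of acute surgery plus nerve interruption, with no way to extract the neural share. Higher values from retained tracer would not surprise me. I would add sham animals of each strain, matched for anaesthesia, exposure and fat handling, with saline replacing phenol, and rescan both groups after about seven days. I would standardise hydration and temperature, acquire dynamically to distinguish delivery from retention, and measure blood pressure and filtration. Cortex would be my main region, because pelvic urine spills into the medullary signal. Renal noradrenaline afterwards should confirm roughly 90% depletion with denervation and show that sham handling spared the nerves. The change in denervated rats minus the change in shams then estimates nerve dependence.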